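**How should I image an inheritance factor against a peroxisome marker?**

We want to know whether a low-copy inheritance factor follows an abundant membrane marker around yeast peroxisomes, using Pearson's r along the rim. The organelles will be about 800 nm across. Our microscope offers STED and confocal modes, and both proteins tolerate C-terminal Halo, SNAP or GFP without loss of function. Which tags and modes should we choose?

**Best answer**

Most people would ask whether tagging disrupts the proteins, but you have that covered.

I would look at how unequally your two inputs will be measured. When a score reflects the quality of the evidence as well as the thing itself, poorly observed cases acquire properties they don't have. Ecologists meet this with land cover scores merged from several maps. Where the maps disagree, every habitat scores low, and a species living there seems to avoid them all.

Your poorly observed case is the inheritance factor. With incomplete labelling and few photons per STED spot, its trace would probably be mostly a record of which molecules happened to be detected. That pushes r towards zero, and you might dismiss a real association.

So don't assume that dots on the rim make a usable intensity profile. Choose each channel separately:

- Give the marker Halo, which labels more densely than SNAP, and image it by STED with silicon rhodamine.
- Fuse the factor to GFP and record it confocally, before or interleaved with STED.
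- Check registration, trace the STED outline, and compare r with values from circularly shifted profiles.

Confirm in a pilot that the GFP profiles are reproducible. Your conclusion will apply at confocal resolution, roughly 250 nm.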